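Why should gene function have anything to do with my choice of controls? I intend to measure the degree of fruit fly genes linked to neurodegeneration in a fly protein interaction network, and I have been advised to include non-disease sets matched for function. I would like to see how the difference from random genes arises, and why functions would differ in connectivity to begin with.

Imagine one function per gene. Mean degree is then Σfᵢkᵢ, where fᵢ is function i's share and kᵢ its mean degree. Changing the shares changes the mean without any disease effect. Whether functions differ through biology or research attention is unsettled, but matching helps either way.

In human networks, matching narrows most gaps and can reverse one, though many persist. Treat this as a live possibility in flies. Since real genes have several annotations, swap non-disease genes to minimize squared term-count differences. Compare 1,000 matched and 1,000 random sets, and rest your neurodegeneration claim on the matched result.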